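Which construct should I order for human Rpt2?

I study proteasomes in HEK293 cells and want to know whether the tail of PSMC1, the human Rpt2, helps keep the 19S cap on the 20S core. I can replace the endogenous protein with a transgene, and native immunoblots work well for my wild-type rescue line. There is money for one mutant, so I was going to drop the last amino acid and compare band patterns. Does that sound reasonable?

You could end up calling the tail unimportant when your edit has left it partly working. In budding yeast, a one-residue deletion reveals the stabilizing roles of Rpt3 and Rpt5 but misses that of Rpt2. Its weaker contribution shows only after the entire HbYX motif is removed. Spend your money on deleting the last three residues. Yeast tolerates this with enough 26S left for analysis, but the rule is unproven in human cells, so check viability and yield first.

Also stress the interface, since loosened caps can stay on. The yeast recipe uses extract with 1 mM ATP and 5 mM magnesium chloride, plus 0, 0.1 or 1 µM Nas6. Blot for 19S and 20S, and look for fewer doubly capped particles and more free 19S than in that line's untreated extract. ATPγS preincubation should prevent this.

The human counterpart of Nas6 is gankyrin, but don't assume it behaves identically. Titrate it on your rescue line, and borrow an Rpt3 or Rpt5 tail mutant as a positive control if possible. Unchanged bands would still not prove normal docking.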